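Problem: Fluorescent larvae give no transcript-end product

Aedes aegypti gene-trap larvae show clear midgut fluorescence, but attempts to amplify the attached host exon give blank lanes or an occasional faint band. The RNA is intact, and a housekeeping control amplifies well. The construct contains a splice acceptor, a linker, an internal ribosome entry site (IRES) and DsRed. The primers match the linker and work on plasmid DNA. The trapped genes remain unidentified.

This pattern can arise when host exons splice to a cryptic acceptor immediately ahead of DsRed. The message still makes fluorescent protein but has lost the linker and IRES. Faint bands may represent rare transcripts spliced as designed.

Repeat the amplification as 5' RACE, moving the reverse transcription primer and both nested primers into the first 300 bases of DsRed. Keep short products for sequencing. Trace each upstream to the point where construct sequence ends and mosquito sequence begins. This cause is not widely documented, so let that boundary confirm or exclude it.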